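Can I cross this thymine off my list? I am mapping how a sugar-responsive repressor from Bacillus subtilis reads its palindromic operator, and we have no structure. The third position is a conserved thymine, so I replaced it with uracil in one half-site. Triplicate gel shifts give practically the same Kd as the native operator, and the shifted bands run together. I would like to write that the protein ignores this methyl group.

Best answer: Not yet. Without the methyl, the complex may rearrange and regain the lost energy, even with identical gel mobility. Measure C:G and 5-methyl-C:G at that position and calculate RT ln[Kd(C)/Kd(5-methyl-C)]. Then footprint the thymine, uracil and methylcytosine duplexes with DNase I, both free and saturated with repressor. Rescue by methylation beyond replicate error, with a normal footprint, supports recognition. A uracil pattern that differs only when bound means your Kd describes a different complex. Evidence for such compensation is thin, but until you check, write "little net effect on affinity, with contact unresolved."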